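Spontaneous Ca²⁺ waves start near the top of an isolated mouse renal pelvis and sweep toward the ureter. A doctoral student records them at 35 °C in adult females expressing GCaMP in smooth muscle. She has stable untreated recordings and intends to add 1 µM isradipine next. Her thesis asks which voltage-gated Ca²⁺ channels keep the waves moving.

For simple inhibition, the fraction of current remaining at concentration C is 1 / (1 + C/IC50). A wave draws on the sum of several currents, each with its own IC50.

Cav1.3 has a higher dihydropyridine IC50 than Cav1.2, so persistence cannot exclude L-type involvement. Isradipine reaches T-type channels around the low micromolar range, so abolition cannot establish it. Indeed, 1 µM isradipine can extinguish detectable pelvic waves while equimolar nicardipine spares their rate and reach.

One observation cannot resolve several unknowns. She should therefore give separate preparations isradipine, nicardipine, T-type-selective TTA-A2, or time-matched vehicle. Doses should increase tenfold from 1 nM to 10 µM, each with ten minutes of exposure before five of imaging. She should compare regional frequency, amplitude, travel distance and wall motion by mouse.

If both dihydropyridines suppress waves at submicromolar doses, their shared L-type target is implicated. Suppression by isradipine alone leaves Cav1.3, T-type channels, or both as candidates, while TTA-A2 independently probes a T-type contribution. These explanations remain unproven, and assigning a subtype requires genetic tests.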